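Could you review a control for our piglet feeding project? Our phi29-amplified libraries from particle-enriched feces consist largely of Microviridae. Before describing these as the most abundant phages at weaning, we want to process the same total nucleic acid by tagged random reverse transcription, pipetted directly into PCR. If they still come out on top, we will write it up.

Both kinds of library can be dominated by single-stranded DNA, so agreement would not confirm abundance. Reverse transcriptase copies DNA, and leftover tagged primer probably supplies the second tag during PCR, without separate second-strand synthesis. Your Microviridae share may therefore stay just as high.

Instead, measure the leading Microviridae and tailed phages by quantitative PCR on unamplified extract, and compare their copy ratios with their read ratios in each piglet. Findings vary between laboratories and may not extend to pigs, so check both workflows with known single- and double-stranded spike-ins.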